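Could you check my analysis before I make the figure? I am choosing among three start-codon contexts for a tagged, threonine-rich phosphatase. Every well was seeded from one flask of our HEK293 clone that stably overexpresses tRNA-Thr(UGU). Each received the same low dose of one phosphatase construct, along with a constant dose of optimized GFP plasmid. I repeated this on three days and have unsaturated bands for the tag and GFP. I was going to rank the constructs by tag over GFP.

Go ahead with that ranking. I would worry if tRNA supply differed between your conditions, since boosting a scarce tRNA can lift GFP even when its codons are assigned to another tRNA. Dividing by GFP would then hide part of the effect, and you would need total protein as the denominator. Your wells all come from the same clone, however, so whatever the tRNA does to GFP is common to them all.

Compute tag/GFP for each lane, divide by that day's value for your reference construct, and plot the three repeats with their mean.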